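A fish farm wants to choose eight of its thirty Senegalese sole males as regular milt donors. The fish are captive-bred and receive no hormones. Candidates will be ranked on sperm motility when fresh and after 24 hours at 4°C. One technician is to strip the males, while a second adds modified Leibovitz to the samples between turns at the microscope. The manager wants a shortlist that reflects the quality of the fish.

The motility of cultured sole milt depends on how it is collected as well as on the male. Milt taken into a dry syringe and diluted a few minutes later is less motile than milt drawn straight into extender, and fewer such samples retain any movement after a day's refrigeration.

Question 1. How could the proposed division of work spoil the shortlist?

Answer. Samples would sit undiluted until the second technician was free. A good male could score poorly, or even zero the next day, because of handling, and the manager would blame the fish. Early activation by urine is the likely mechanism. Making every sample wait equally long would still expose them all to an avoidable loss.

Question 2. How should each sample be obtained?

Answer. Put 200 µl of modified Leibovitz into a 1 ml syringe before touching the fish. Anaesthetize the male with 60 mg/l MS-222, massage the testes gently, and press along the sperm ducts towards the pore. Draw 50 µl of milt directly into the medium for a 1:4 ratio, including any urine, which is almost impossible to exclude. Keep the sample over ice. The second technician activates 1 µl with 19 µl of seawater and scores it at once, aiming for no more than 30 minutes after stripping. The remainder is held at 4°C and scored the same way at 24 hours.

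Question 3. How should the readings become a shortlist?

Answer. Set aside males that give too little milt or whose fresh samples show little or no movement. Roughly a third of sperm are motile in samples that move at all, so such a figure is no reason for rejection. Expect a decline in storage, and count samples that stop moving as zeros. Collect from all thirty males with preloaded syringes, and choose the eight with the best fresh and 24-hour motility.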